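Dear student,

Things behind a barrier are easily mistaken for things that aren't there. When whole insect glands are stained for lipid, the wall may admit dye in one species and exclude it in another. Every replicate of the second looks empty, and someone infers an evolutionary loss, although nicking the wall would reveal the contents. A negative means little until you know that the reagent got in. That brings me to your plan.

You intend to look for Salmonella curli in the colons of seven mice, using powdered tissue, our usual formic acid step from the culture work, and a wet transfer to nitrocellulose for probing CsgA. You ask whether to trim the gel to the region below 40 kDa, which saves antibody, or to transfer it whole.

Your acid, like that dye, must get past surrounding material or leave its target unseen. Tissue debris may act as the gland wall does, though nobody has proved it. Certainly colonic curli can survive one treatment and sit in the well. Trim that away, and a positive colon becomes a clean negative.

Transfer the gel whole, wells included. You have no single wall to nick, so also repeat the acid step until you have done three rounds, which releases CsgA monomer and dimer. Each time, disperse the pellet in 500 µL of fresh 90% formic acid, freeze it at −80°C for an hour and lyophilize for 24 hours. If only the well lights up, and uncolonized colon leaves it blank, give that sample further rounds before scoring it.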